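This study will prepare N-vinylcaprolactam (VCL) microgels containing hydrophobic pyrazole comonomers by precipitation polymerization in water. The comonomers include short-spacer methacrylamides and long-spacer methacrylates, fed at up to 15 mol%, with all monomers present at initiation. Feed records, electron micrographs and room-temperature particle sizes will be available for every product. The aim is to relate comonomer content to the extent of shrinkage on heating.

Shrinkage will be analyzed against measured composition, because feed can misrepresent the product badly. A fast-reacting comonomer whose hydrophobic groups sit near the backbone can keep VCL out of the particles. Near 15 mol%, the product may be nearly pure comonomer and unresponsive, yet still spherical and narrowly distributed. Neither imaging nor room-temperature sizing will therefore count as evidence of incorporation.

1. We will dialyze and dry each product, then record proton NMR of a weighed portion in deuterated chloroform with a known amount of benzyl benzoate.
2. We will integrate a pyrazole signal above 6 ppm that avoids the standard's peaks. Comonomer moles are n = n_standard × (I/H)/(I_standard/H_standard), where I is an integral and H its proton count.
3. Neglecting crosslinker, VCL moles are v = (m − nM)/139.2, for sample mass m in grams and comonomer molar mass M. We will report n/(n + v) beside the feed fraction.
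4. We will compare hydrodynamic sizes at 20 and 50 °C before any full ramp. Constant size with absent poly(VCL) signals will be classed as exclusion. Rising size and polydispersity will be flagged as possible aggregation, which can hide collapse.
5. We will confirm collapse by turbidity and by fading poly(VCL) signals in heavy water, and check recovery on cooling.
6. Enriched products will be remade with a long-spacer methacrylate where possible, since these tend to follow their feed. Otherwise, we will lower the loading or add comonomer about three minutes after initiation. Some enrichment should persist after a delay, so NMR will guide the timing.
7. We will repeat imaging whenever the addition mode changes, because shape can change too.

Differences will not be attributed to spacer length alone, since the polymerizable group also differs. The idea that growing chains become too hydrophobic for VCL to join remains unproven.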